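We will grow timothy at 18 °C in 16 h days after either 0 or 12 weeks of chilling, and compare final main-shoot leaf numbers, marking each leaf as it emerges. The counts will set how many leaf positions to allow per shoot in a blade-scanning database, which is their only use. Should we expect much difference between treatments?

Withered leaves often spoil such totals, but marking at emergence prevents that.

Your design resembles a test in which one trait is used to infer another, and those fail when the two vary independently. In timothy, leaf number often stays flat while cold transforms heading, so judging cold requirement takes heading and tiller scores at a stated photoperiod.

That mismatch may well occur in your pots, but it does harm only if someone infers flowering from the counts. You want the number of leaves itself, and that is correct whether or not a shoot heads.

Expect a small difference, often only a leaf or two, though some accessions drop more. Count as planned, and size the database to hold the largest total in either treatment.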